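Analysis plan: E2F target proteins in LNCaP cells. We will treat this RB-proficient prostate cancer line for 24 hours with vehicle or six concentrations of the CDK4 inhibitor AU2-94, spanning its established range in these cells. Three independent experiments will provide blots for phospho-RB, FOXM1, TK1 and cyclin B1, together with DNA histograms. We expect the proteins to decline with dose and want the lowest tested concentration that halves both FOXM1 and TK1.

Analyse each protein as a decreasing function of dose, with the top concentration expected to give the deepest suppression. That expectation would be unsafe with atirmociclib, for which several E2F-regulated proteins partly recover at 4 µM after a day in RB-proficient prostate cancer cells. Our compound, however, is AU2-94, used within its established range. In LNCaP cells it lowers these proteins progressively and causes G0/G1 arrest, so the conventional analysis applies.

1. Quantify bands from unsaturated exposures and subtract local background. Exclude lanes only for documented technical faults, such as failed transfer.

2. Divide FOXM1, TK1 and cyclin B1 signals by the total protein signal in the same lane. Treat phospho-RB likewise and report it as evidence of pathway inhibition.

3. Express each value as a percentage of vehicle on the same membrane. Count each independent experiment as one replicate, averaging any repeated lanes first.

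4. Plot all replicates against log concentration, showing vehicle separately. Add the mean and standard deviation at each dose.

5. Fit the falling curve y = B + (100 − B)/(1 + (c/EC50)^h), where c is concentration, B is the lower plateau and h is a positive slope. Inspect the residuals and report confidence intervals. If the data do not define a plateau, report suppression at each dose without quoting an EC50.

6. Gate the DNA histograms on single cells and estimate the G0/G1, S and G2/M fractions with the same settings throughout. Tabulate these beside the protein results.

7. Read the working concentration from the normalised means, since the fitted midpoint need not equal half the vehicle signal. We will carry forward the lowest tested AU2-94 concentration at which FOXM1 and TK1 are both at or below 50% of vehicle.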